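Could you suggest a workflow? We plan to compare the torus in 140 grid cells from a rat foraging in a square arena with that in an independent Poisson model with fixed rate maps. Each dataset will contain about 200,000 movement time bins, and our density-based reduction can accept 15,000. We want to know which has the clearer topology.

Getting down to 15,000 means imposing a processing choice on two differently generated datasets. When candidates need different conditions to show what they can do, any single condition can make one look incapable. The repair enzyme APE1, for example, cuts ordinary baseless DNA sites in standard buffer but barely touches peptide-bearing ones. For unknown reasons, those need low magnesium, so one buffer gives a false verdict of resistance.

Your selection rule is that buffer. Recorded grid cells show their torus in the most active vectors and largely lose it under random sampling, whereas plain Poisson cells do the reverse. Shared oscillations probably explain the difference. Picking either rule would therefore pick your winner.

Even random points aren't neutral, so make both rules the main analysis. From each dataset, take the 15,000 most active vectors and 15,000 random ones, and process them identically. Add a control simulation whose rates all follow one oscillation built from your spectral peaks, typically near 4 and 8 Hz. It should respond to selection as the recording does. Repeat over about 20 simulations and draws, and report any reversal in ranking.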